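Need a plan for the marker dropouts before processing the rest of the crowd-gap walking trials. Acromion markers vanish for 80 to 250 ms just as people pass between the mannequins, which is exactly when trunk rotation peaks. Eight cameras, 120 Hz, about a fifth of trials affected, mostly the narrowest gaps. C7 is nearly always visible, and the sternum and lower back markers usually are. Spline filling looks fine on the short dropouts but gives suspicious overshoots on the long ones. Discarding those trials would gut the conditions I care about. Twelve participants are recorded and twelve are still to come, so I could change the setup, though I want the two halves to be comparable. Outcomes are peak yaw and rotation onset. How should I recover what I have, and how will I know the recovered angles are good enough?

Calculate yaw from C7, sternum and lower back in every trial, including intact ones, so the method doesn't vary with gap width. If you need shoulder yaw specifically, reconstruct the acromia from that triad, anchoring to both ends of each dropout. Reserve splines for dropouts under about 100 ms.

To validate, delete 80 to 250 ms around the peak in intact trials, favouring narrow gaps, and compare recovered with original values. Set tolerances first, say 95% of errors within 3 degrees and 25 ms, well below your expected effects. Check for bias at large rotations, because shoulders move relative to the thorax.

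For the remaining twelve, keep every marker and add a rigid upper back cluster as an independent check. Process both halves identically, and report results with and without repaired trials.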